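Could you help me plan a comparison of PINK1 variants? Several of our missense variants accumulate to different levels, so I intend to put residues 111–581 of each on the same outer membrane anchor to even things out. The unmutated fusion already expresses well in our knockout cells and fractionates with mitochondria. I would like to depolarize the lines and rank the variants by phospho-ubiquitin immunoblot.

Equalizing protein with an anchor is the natural approach, but it assumes that mitochondrial PINK1 is active PINK1. Even your unmutated fusion may give no detectable phosphorylation after depolarization, probably because it skips the TOM complex. Every variant would then look dead. I would proceed as follows.

1. Make the variants in full-length PINK1. This preserves TOM delivery and the predicted helix, beginning at Ile111, that contacts the C-terminal extension.
2. Express them at controlled levels alongside wild type and D384A.
3. Apply vehicle or 10 µM CCCP for three hours, and verify OPA1 cleavage.
4. Measure mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin. Normalize to mitochondrial loading, then to depolarized wild type.
5. Suspect poor substrate recognition if only phospho-ubiquitin disappears. If accumulation falls and both phosphorylation signals vanish, suspect catalysis or the helix interface. Interface mutants lose more of the roughly 700 kDa complex on blue native PAGE.

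Experience with anchors varies among groups, and some report Parkin recruitment. Test your existing fusion once beside HSP60–PINK1(111–581) before retiring it.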